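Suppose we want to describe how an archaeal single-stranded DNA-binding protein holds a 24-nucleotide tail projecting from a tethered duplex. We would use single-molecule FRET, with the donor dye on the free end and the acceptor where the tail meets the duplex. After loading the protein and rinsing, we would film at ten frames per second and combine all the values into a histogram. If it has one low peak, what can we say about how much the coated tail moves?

A FRET pair senses only one separation, and a histogram of its readings discards their order in time. The procedure follows from these two limits.

For corrected intensities, efficiency is E = acceptor/(donor + acceptor). It depends on separation r as E = 1/[1 + (r/R0)^6], where R0 is the distance giving half transfer. A movement therefore registers strongly only if it changes r within the sensitive range. An excursion occurring k times per second and lasting t seconds fills a fraction kt of the frames, so brief events can disappear beside the main peak.

Human POT1 on a four-repeat telomeric overhang shows both limits. Its histogram looks static while over half the molecules fluctuate, and with a tip donor, its largest upward swings roughly double when the acceptor moves from the junction to 4.5 base pairs inside the duplex. If the archaeal complex behaves similarly, your plan would overlook or understate its motion.

1. After rinsing, read a few hundred individual traces, looking for opposite changes in donor and acceptor brightness.
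2. If they fluctuate, compare bare DNA, titrate free protein, and challenge for 30 minutes with ten-fold excess competitor DNA. Concentration-independent fluctuations with a persistent bound signal indicate a mobile complex. Otherwise, you may be watching binding and unbinding.
3. Because the extent of motion matters, compare acceptor positions, measuring each bound baseline. The best site for this protein is unsettled.
4. If traces are quiet, first try four to five base pairs inside, although relocation is unproven for exposing entirely missed motion. Apply the same controls to any swings. If none appear, report no motion detected with those labels at 100 ms.

A student asks, "Do we know why POT1 gives bigger swings there?"

Not for certain. The tip probably loops back nearest that spot, but dye orientation or surroundings could also explain it. Compare positions now, and swap dyes or measure anisotropy before assigning distances.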